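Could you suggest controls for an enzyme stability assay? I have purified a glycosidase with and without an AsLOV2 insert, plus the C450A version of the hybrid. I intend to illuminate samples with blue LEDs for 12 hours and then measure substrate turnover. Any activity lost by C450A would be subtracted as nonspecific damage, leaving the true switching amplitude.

That subtraction could remove real switching. In *E. coli*, an AraC hybrid carrying C450A shuts down under 16 hours of steady blue light at just 6 W/m², probably because the domain still reaches its lit state. Your purified enzyme may or may not follow suit.

Split both C450A and the insert-free enzyme into clear and foil-covered tubes. Hold them together under your LEDs at the assay intensity for the whole 12 hours, then measure turnover. If exposure alters only C450A, drop it as a light-insensitive control. Calculate your amplitude against covered aliquots, and leave out the C450A subtraction.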